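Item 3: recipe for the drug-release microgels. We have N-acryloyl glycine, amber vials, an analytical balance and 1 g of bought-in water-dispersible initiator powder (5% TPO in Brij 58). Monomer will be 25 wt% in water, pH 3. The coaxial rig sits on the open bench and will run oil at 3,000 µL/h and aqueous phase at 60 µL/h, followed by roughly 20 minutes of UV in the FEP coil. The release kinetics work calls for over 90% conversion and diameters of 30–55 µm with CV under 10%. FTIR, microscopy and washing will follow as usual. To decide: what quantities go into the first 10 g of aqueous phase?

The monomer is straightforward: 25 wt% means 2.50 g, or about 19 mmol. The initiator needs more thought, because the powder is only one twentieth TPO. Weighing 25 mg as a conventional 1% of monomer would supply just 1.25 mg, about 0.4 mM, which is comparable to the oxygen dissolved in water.

That invites adding more, but what does the rest of the powder do? Even 25 mg brings about 2 mM Brij 58, far above its critical micelle concentration. This lowers interfacial tension and could push the nozzle from steady dripping into jetting. Cure and uniformity pull in opposite directions, and calculation will not locate a loading that satisfies both.

The guidance here is empirical and rather thin. As little as 0.1 wt% powder can give undersized, widely varying particles, possibly through the surfactant. At 0.001 wt%, droplets of 25 wt% monomer can stay uniform and still exceed 90% conversion in 20 minutes of UV, despite the oxygen comparison. Where the boundary lies between those loadings is unknown.

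Disperse 10 mg of powder in 10 g of water in an amber vial. For the first batch, combine 0.100 g of that stock, containing 0.1 mg of powder, with 2.50 g of monomer and 7.40 g of water, including adjustment to pH 3. Check the first particles by microscopy and FTIR, and if conversion falls short, lengthen the exposure before adding powder.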